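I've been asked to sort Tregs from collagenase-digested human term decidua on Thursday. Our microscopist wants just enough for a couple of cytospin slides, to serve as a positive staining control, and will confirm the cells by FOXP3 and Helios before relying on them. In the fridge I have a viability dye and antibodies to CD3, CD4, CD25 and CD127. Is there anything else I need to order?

I should use the ordinary CD25-high CD127-low gate on live CD4+ T cells, with the antibodies I have.

The tissue did make me pause. Some Tregs in collagenase digests of term decidua express CD127, and any above the cutoff go to waste, however clean the collected fraction looks. That would matter if I were counting Tregs or profiling them as a population. For those jobs I'd start from CD25-high CD26-low and, since results differ between labs, compare both gates on a fixed aliquot for purity and recovery of FOXP3/Helios double-positive cells.

But these slides only have to carry a few real Tregs. Nobody will infer a frequency from them or treat them as typical of the whole decidua. Leaving CD127-positive Tregs behind doesn't make the ones I collect any less useful as a control. Identity is what counts, and the planned FOXP3 and Helios stain takes care of that.

There's nothing to order, so I'll book the sorter and load our usual template.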